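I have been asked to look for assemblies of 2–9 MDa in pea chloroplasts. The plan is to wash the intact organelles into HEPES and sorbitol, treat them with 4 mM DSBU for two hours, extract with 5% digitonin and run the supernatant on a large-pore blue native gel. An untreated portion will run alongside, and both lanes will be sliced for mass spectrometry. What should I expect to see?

The usual fear is that buffer amines will consume the cross-linker, but neither HEPES nor sorbitol has a primary amine. I am more interested in the sequence, in which a crowded structure is stitched up before anyone tries to dissolve it. A linker cannot tell partners from bystanders, so it may produce a network too extensive for a mild solvent to loosen.

That is probably why Arabidopsis chloroplasts yield less and less to digitonin as DSBU rises, with practically nothing at 5 mM. Pea thylakoids are also packed with protein, and my dose is near that level. I therefore suspect that the treated lane will be weaker than the untreated one throughout, instead of richer at the top. I could easily misread that as evidence that pea has few giant assemblies.

In Arabidopsis, dodecyl maltoside does little for this size range, and the answer is to extract with SDS while the links keep the assemblies whole. For pea I need to test it. I'll lower DSBU to 1 mM and divide the sample between digitonin and 1% SDS, extracting the latter for 20 minutes at room temperature. Summed iBAQ intensity and cross-link counts above 2 MDa will decide, since staining can undersell SDS lanes. If I'm right, SDS should lead on both, and its heavy signal should vanish when DSBU is omitted. The SDS samples get their own large-pore gel, free of Coomassie, with 0.1% SDS in the cathode buffer.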